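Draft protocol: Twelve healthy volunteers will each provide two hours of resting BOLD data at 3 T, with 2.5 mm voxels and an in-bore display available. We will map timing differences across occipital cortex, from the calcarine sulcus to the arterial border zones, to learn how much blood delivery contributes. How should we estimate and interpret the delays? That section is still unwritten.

Comments: A measured delay adds the time a signal takes to arrive to the time its destination takes to react. Where reaction times vary widely, they can draw a convincing route for something that arrived almost everywhere at once.

Healthy arterial arrival differs by only about half a second, whereas vascular responses can differ by seconds. Calling the late border zones slow to receive blood would therefore probably exaggerate transport.

Their lag most likely reflects a slower local hemodynamic response. Similar delays can appear with a synchronous trigger and inside network signals, where global signal removal would leave them. Findings vary among labs, so test this:

1. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best shift against the gray matter mean within ±6 seconds.
2. Keep peak correlations above about 0.3, checking that cutoff against an autocorrelation-adjusted null.
3. Show a wide-field checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean.
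4. Correlate the centered maps and test the Fisher-transformed values across volunteers. Agreement would mean that travel is unnecessary for the pattern, without measuring its share.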